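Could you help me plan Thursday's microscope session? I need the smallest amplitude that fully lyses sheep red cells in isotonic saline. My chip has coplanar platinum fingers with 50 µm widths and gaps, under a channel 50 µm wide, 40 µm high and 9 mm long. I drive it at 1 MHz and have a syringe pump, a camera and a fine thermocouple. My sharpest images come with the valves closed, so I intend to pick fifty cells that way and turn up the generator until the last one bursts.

Leave the valves open and measure with the sample flowing. In still saline at this frequency, negative dielectrophoresis will move your fifty cells to the weak field over the finger centres. They can survive there at amplitudes that destroy cells swept across the edges.

Set 11 µL/hr. Dividing by your cross-section gives about 1.5 mm/s, so a transit takes 6 seconds. After at least 10 seconds of steady pumping, check that intact cells exit. Apply your top amplitude, wait several transits, and compare videos of the two ends. Success means that cells keep arriving, none emerge, and none pile up on the fingers.

Cut the power to see cells reappear, let the chip cool, and try about 1 V lower. Continue until survivors get through, and confirm the last clear setting with an effluent count. Then repeat at other speeds, expecting faster flow to need more voltage. Quote each minimum with its speed and geometry.

Keep your thermocouple at the outlet, use short runs, and reject any nearing 50 °C, where heat damages red cells.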